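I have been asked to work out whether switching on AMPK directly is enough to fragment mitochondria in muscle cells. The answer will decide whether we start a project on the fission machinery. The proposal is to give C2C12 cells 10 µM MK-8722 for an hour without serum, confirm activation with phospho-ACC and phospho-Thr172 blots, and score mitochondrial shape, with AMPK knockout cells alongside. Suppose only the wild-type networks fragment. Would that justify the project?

It would not at that dose. An hour of 10 µM lowers respiration and mitochondrial ATP production in these cells, with no apparent cell loss to alert me. I would be scoring the shape of mitochondria that the drug had impaired. The knockout cannot rescue the argument, because it removes AMPK activated through energy stress along with AMPK activated directly.

So the dose has to be settled before any imaging. My first candidate is 1 µM, which leaves respiration intact, though I need to see that it signals strongly in our cells. I will blot vehicle against 0.1, 0.3, 1, 2.5 and 10 µM, with DMSO matched throughout. If ACC phosphorylation tops out before Thr172 rises, I will take the first dose on the plateau. If they rise together, I will measure oxygen consumption at the dose I need, and step down or change activator if it is depressed.

I will image at the lowest strongly signalling dose that shows no stress, and recommend the project only if AMPK-dependent fragmentation appears there.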